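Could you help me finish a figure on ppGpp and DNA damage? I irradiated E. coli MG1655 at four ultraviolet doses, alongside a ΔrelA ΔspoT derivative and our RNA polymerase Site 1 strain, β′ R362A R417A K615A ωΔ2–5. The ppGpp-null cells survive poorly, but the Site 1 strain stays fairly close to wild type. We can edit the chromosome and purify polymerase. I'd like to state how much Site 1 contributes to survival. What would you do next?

Most people would compare those three curves and call Site 1 a minor route. However, your allele came from low-resolution structures and mainly removes phosphate contacts, sparing guanine recognition. It can greatly understate the site's role. Residual binding is a plausible but unproven explanation, which you can test in step 3.

1. Map the base, sugar and phosphate contacts in the best elongation complex structure, and mark those your allele retains.

2. Build β′ K615A I619A D622A Q623A with ω intact. This is the change that matters most. I619 packs against guanine, D622 and Q623 read its pairing edge, and K615 contacts the backbone.

3. Verify loss of binding. Titrate wild-type and both mutant elongation complexes against 0.1 µM radiolabeled ppGpp, and spot onto nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration. Expect a wild-type Kd around 15 to 20 µM and pocket-mutant binding too weak to fit. Complexes can precipitate above 12.5 µM, so treat affinities as approximate.

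4. Repeat your dose series with all four strains, counting colonies if you want fold differences. The pocket mutant should approach the null. The null may remain slightly more sensitive at low doses, which suggests additional targets.

5. Put the pocket mutation into the null background, using doses that leave measurable survival. Sensitivity should not increase. You need this control because the mutant polymerase itself elongates slightly faster and pauses less.

6. Confirm that ppGpp no longer enhances its pausing in single-round transcription.

7. Check that growth without amino acids and starvation-induced rRNA repression persist. The Site 2 mutant β′ N680A K681A should have impaired starvation responses but normal damage survival.

8. Measure lesion removal within 40 minutes of irradiation, since mutants largely catch up by one hour.

Base your figure's claim on the verified pocket mutant. Extending it to an agent such as mitomycin C would require a separate test.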